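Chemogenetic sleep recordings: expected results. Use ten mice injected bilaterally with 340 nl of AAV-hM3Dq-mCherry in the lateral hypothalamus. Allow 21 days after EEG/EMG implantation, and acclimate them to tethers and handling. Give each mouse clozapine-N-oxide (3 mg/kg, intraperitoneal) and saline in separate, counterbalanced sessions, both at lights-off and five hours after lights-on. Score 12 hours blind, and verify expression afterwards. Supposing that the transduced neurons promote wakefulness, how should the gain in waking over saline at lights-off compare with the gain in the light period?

I start with how much sleep there is to remove. In the first hours after lights-off, mice are already awake roughly 75 to 85% of the time, against roughly 30% in the middle of the light period. The same drive therefore has about 10 to 15 minutes per hour to work with at night, and about 40 by day.

Next I ask what else the treatments do. Some clozapine-N-oxide converts to clozapine, which can alter sleep without hM3Dq, and saline does not control for that. At 3 mg/kg I expect modest changes, whereas reversing the comparison would take tens of minutes per hour, concentrated in one phase. Mice expressing only mCherry would measure this contribution. Any DMSO used to dissolve the drug should also go into the saline.

The needle and handling wake a mouse too, especially by day, but that fades within roughly an hour and occurs in both sessions. The tether, implant, virus and mCherry are likewise present in both, and recovery and acclimation should keep them from flattening the daily rhythm.

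My remaining concern is the scoring window. Assuming a 12:12 cycle, the daytime recording covers seven hours of light and five of darkness. The drug acts mainly over the first several hours, so rebound sleep could shrink a 12-hour total. The main effect still falls within the light period, and hourly scoring will separate it from recovery.

I therefore expect waking to increase at both times, with a clearly smaller gain at lights-off. If activation produced 95% waking for four hours, the gains would be roughly 25 to 50 minutes at lights-off and 150 minutes by day. I would compare those first hours, show the full time course, and read the smaller night-time gain as limited headroom, without inferring that the neurons are less effective then.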